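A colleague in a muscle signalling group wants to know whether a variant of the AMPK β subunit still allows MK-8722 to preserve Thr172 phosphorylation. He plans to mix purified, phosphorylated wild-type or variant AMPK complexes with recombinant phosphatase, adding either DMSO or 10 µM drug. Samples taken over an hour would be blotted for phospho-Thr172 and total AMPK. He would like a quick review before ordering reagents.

The plan is sound, including the concentration.

An hour of 10 µM MK-8722 is a poor way to study direct activation in serum-free C2C12 cultures, because it impairs respiration there. A stronger Thr172 band in those cells could partly reflect energy stress, and one would try about 1 µM and titrate against ACC phosphorylation. Here, however, the reactions are assembled from purified proteins. They have no respiration to lose, and a generous dose is a reasonable way to ask whether protection is possible.

He can follow the ordinary procedure:

1. Dilute both complexes to the same concentration, and confirm that they begin with similar Thr172 phosphorylation.
2. Use a buffer that supports the phosphatase, including magnesium if it is PP2C. Find an amount of phosphatase that removes most of the signal from vehicle samples within the hour, leaving room to see protection.
3. Briefly preincubate each complex with 10 µM MK-8722 or an equal amount of DMSO. Include tubes that will receive no phosphatase, to show that the signal is otherwise stable.
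4. Take a starting sample, add phosphatase, and sample again at 5, 15, 30 and 60 minutes. Stop each sample immediately in SDS sample buffer.
5. Blot within the linear range. Divide phospho-Thr172 by total AMPK α, and express each ratio as a fraction of its starting value.
6. Repeat with independently assembled reactions, comparing drug with vehicle separately for each complex.

If the drug fails to slow dephosphorylation of the wild type, he should fix the assay before judging the variant. If it slows the loss in both, he can conclude that the variant retains protection. If it slows the loss only in the wild type, he should report that the variant has lost detectable protection at 10 µM.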